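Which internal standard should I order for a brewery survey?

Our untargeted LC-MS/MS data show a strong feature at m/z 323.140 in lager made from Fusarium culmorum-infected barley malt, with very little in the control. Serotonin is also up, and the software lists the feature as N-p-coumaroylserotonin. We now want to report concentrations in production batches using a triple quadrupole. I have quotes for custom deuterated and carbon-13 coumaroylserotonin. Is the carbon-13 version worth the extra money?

Hold the order until you have read the acyl ion in your lager's own spectrum. Coumaroylserotonin gives coumaroyl at m/z 147.044. In beer like yours, this feature can instead give cinnamoyl at 131.050, which puts the extra oxygen on the amine half. Both isomers are C19H18N2O3, and neither elevated serotonin nor a similar overall spectrum separates them. An assay tuned on coumaroylserotonin could calibrate beautifully and miss your marker in every batch.

Spike ordinary, unlabeled coumaroylserotonin into the extract. A separate peak with a different acyl ion excludes that identity.

If your feature gives 131.050, monitor 323.1 → 131.05, test 103.05 and 77.04 as qualifiers, and optimize collision energies on the infected-lager extract. Check that these signals coelute with the original feature and exceed the control. Report relative responses for a putative oxygenated cinnamoyl-serotonin derivative until a matching standard exists, because neither labeled product would give you validated concentrations.

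Evidence across cultivars and isolates is lacking, so keep 323.1 → 147.04 during development and recheck each new beer type.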